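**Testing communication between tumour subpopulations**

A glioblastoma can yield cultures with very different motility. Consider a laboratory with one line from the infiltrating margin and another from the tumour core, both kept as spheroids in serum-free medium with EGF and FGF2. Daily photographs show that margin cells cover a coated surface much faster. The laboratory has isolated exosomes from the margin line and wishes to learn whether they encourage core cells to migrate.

Adding the exosomes and watching for faster spread risks a false negative. Core cells release exosomes themselves, and their medium is rich in growth factors, so there may be little room for further stimulation. The first experiment should therefore lower the recipients' supply and test whether donor material can replace it.

Begin by titrating GW4869, a neutral sphingomyelinase inhibitor, in the core line. Try 10–20 µM, selecting a dose that preserves viability throughout the assay. Verify that vesicle release per cell falls. Suppression will be partial, because other biogenesis routes persist. If no tolerated dose lowers release, the design is uninformative.

Next, prepare four groups with equal DMSO.

| Group | Treatment | Addition |
|---|---|---|
| A | Vehicle | Plain liposomes |
| B | Vehicle | Margin exosomes |
| C | GW4869 | Plain liposomes |
| D | GW4869 | Margin exosomes |

Supply exosomes from untreated donors at 10 µg/mL of protein, at plating and every 48 hours, keeping the inhibitor present. Photograph daily for up to seven days and normalise migrated area to time zero.

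The primary comparison is rescue, D − C. Simple addition is B − A, and inhibition is A − C. Where inhibition is clear, calculate the fraction rescued, (D − C)/(A − C). To establish whether suppression unmasked a response, test (D − C) − (B − A) across independent experiments.

Rescue alone shows that margin exosomes support migration when the recipients' supply is reduced. It does not show that they accelerate untreated cells. Any claim of donor specificity requires comparison with equal amounts of core exosomes under inhibition.

GW4869 also alters ceramide metabolism, so inhibition without rescue calls for genetic confirmation, such as RAB27A knockdown. Evidence for the design is narrow, and saturation remains unproven. Sensible further checks include reducing growth factors, measuring proliferation and testing a mock isolate from cell-free medium.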